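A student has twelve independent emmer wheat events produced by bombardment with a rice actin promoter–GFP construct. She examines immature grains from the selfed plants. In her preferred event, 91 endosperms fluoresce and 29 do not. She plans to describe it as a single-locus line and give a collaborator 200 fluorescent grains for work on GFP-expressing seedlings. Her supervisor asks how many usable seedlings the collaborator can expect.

All 120 observations were made on endosperm, while the collaborator's seedlings will grow from embryos that nobody has scored.

**1. Can she promise 200 expressing seedlings?**

She cannot. In bombarded wheat, an embryo may carry the same inserts as its fluorescent endosperm and remain dark, although the promoter is constitutive. The reverse is less common. Silencing of complex inserts and dosage in triploid endosperm are possible but unproven explanations. About 180 is a first guess, but individual events range from almost no loss to total loss, and her excellent 3:1 fit does not establish agreement. The guess rests on limited material and may shift with cultivar or grain maturity.

**2. How does she get an estimate for this event?**

She should isolate embryos 20–25 days after anthesis and germinate them for a few days, or use embryo halves if the grain has ripened. Grains with dark endosperm belong in the sample too. Each grain is entered as positive in both tissues (a), endosperm only (b), embryo only (c), or neither (d).

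Her forecast is 200 × a/(a+b), before germination losses. If n positive endosperms all give positive seedlings, the failure rate could still be about 3/n at the 95% upper limit. She should test her other events likewise and keep several, since sending more grain cannot compensate for uniformly dark embryos.

**3. What must she do before describing and sharing the line?**

She should test endosperm and seedling counts separately against 1:1, 3:1 and 15:1. Chi-square is the sum of (observed − expected)²/expected, and a value above 3.84 rejects the ratio. All three may be rejected, and matching ratios cannot replace the paired records. A 3:1 fit supports one expressing locus, which may hold multiple copies.

PCR on dark seedlings will separate silent carriers from plants without the transgene. Final selection should use seedling fluorescence, with expression checked again a generation later.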